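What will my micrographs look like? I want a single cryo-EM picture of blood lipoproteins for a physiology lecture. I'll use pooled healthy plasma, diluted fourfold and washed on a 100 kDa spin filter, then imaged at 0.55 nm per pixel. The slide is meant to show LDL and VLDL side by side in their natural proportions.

Best answer: Your picture relies on common things being easy to see. In a view straight through a specimen, however, a particle must stand out from everything sharing its line of sight, and dense small material drowns out the lesser particles. Plasma protein does that to LDL, so your students would come away thinking that VLDL is the commoner particle, which is backwards.

Expect a grainy field with filled spheres of 30–80 nm, which are VLDL, and now and then a vesicle of around 50 nm with a bilayer. That is a good grid. Washed or not, a 100 kDa retentate holds enough protein that anything of 18–25 nm can be labelled only "putative LDL". A 35 nm size exclusion column gives a prettier picture but strips out much of the LDL. Show purified LDL in a second panel, and take the proportions from an independent measurement.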